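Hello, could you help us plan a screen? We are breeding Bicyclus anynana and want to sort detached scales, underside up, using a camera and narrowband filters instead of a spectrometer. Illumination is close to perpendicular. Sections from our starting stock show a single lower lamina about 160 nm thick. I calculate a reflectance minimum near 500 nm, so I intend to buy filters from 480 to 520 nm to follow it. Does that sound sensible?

Hold the order, because those filters may miss the minimum entirely. Your arithmetic is right: the first ideal trough is at 2nd = 2 × 1.56 × 160, or about 499 nm. However, observed troughs and peaks usually land 40–80 nm longer than section-based values, as if the film had another 20–25 nm of chitin. Stage tilt is far too small to cause that, and a coating correction goes the wrong way.

Here is what I would do.

1. Plan around a trough at **540–580 nm**.
2. Borrow a tunable filter covering about 450–650 nm. The shift is known chiefly from one instrument and reports from others vary, so your pilot should cover the unshifted position too.
3. Locate the trough in scales of several thicknesses, and section matching scales. Take at least twelve edge-on readings across three scales per sample, keeping cover and ground scales apart.
4. Fit one wavelength offset and confirm it on butterflies that played no part in the fit.
5. Buy filters that bracket the calibrated trough.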